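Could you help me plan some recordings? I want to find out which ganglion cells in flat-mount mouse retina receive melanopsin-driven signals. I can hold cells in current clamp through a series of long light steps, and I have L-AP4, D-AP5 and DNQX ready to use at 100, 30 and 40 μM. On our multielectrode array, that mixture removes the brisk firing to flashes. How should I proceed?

Most people would apply that mixture and attribute whatever remains to melanopsin. However, OFF signaling can persist, hyperpolarizing cells throughout illumination and sometimes triggering offset bursts, even when an array looks quiet.

Record 15-second steps in control medium, then L-AP4, then all three drugs. Finally, add 1 μM ACET to block GluK1 kainate receptors, which should largely eliminate the leftover OFF response. Only then should you expect a nearly flat trace or credit slow depolarization to melanopsin. Experience varies between labs, so compare voltage across those last two stages in your own preparation.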